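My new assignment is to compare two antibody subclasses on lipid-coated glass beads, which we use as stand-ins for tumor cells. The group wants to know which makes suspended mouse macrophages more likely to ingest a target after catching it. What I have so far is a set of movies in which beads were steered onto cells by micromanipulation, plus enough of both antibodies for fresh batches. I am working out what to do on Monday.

Above all, I must let the cells catch beads in a shaken suspension and then measure what share gets inside. Placing a bead on a held cell can conceal a weak opsonin, as happens with C3b on neutrophils. I don't know whether macrophages and these subclasses behave that way, so the movies can speak only to mechanics for now.

I'll anchor an Atto647 oligonucleotide covalently, match antibody densities below saturating uptake, and include antibody-free beads. Ten beads per cell for 15 minutes at 37°C, without serum, is my starting point. Then I'll ice and halve each tube, add either buffer or the complementary BlackBerry Quencher strand at 1 µM, and fix after ten cold minutes.

My score is (Q/U − r)/(1 − r), with Q and U the quenched and unquenched cytometry means of all macrophages after background subtraction. Free beads supply r as their own quenched-to-unquenched ratio. If r isn't near zero, the lipid may be shielding the label. I'll compare subclasses within each cell preparation and inspect confocal stacks to see that protected beads really are inside.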